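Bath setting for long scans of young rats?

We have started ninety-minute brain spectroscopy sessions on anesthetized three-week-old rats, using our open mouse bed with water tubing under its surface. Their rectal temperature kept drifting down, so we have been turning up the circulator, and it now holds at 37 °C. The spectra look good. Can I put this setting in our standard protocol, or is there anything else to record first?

Slide a thin temperature probe between the rat and the bed, right above the tubing, and read it in the bore after rectal temperature has leveled off. That reading tells you whether the setting is acceptable.

Turning up the circulator fixed the core by forcing more heat through the underside. As an approximation:

T(contact) = T(core) + (heat lost − heat produced) / (area touching × conductance per unit area).

In mice on ordinary beds, this can mean 44–47 °C underneath and only about 35 °C on top. Heat-sensitive pain fibers become active from around 40–42 °C, so it matters for welfare and potentially for brain measurements. Those rough values come from sparse mouse data, and receptors within the skin may be cooler than the interface. Your rats face the same physics, but you need their own numbers.

Here is what I would put in the protocol:

1. Use fiber-optic probes whose calibration you have verified in the magnet. Some underread by several degrees at high field, which could make a hot bed look safe.
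2. Log contact temperature over the tubing, under the middle of the trunk and at the front, together with back, scalp and air. Write down every site, since a cool chest can cancel a hot abdomen in an average.
3. If any contact is over about 39 °C, reduce the heat escaping and then lower the water temperature. A heated cover and broader, more even contact help. Better still is a grid in a chamber with separate floor and shell heating and air around 36 °C.
4. Watch rectal, back and belly readings for a full session, adjusting until all stay within about 0.5 °C of target without creeping upward.
5. If you ever add thermal stimulation, measure it on the skin and compare it with these background values.

Recheck whenever the coil, airflow or animal size changes.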